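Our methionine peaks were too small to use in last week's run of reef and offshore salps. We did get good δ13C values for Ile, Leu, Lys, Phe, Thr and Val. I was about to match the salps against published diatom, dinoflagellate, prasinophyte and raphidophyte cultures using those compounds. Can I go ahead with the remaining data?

Yes, you can. A lost amino acid matters when source separation depends on it, as the distinction between diatoms and prasinophytes depends on isoleucine. You have isoleucine, along with the rest of the six that separate these groups, so methionine needs no rerun.

Subtract each sample's mean over those six from its values, for salps and cultures alike, and drop one centred column. Fit and cross-validate a linear discriminant model on the cultures, then assign the salps. As always, check their distances from the clusters and read the labels as resemblance.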